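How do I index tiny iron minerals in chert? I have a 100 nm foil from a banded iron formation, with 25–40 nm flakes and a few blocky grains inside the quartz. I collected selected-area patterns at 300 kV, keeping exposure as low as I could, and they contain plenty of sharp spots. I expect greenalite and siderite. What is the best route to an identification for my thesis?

Most people would cross out the quartz reflections and index the remainder, but that remainder includes electrons diffracted by both crystals, at g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Your gentle exposures preserved the source of those false spots.

Go back and let the beam destroy the quartz lattice, which at 200–300 kV goes faster than either mineral's. That is practical experience without measured dose thresholds, so practice on a grain you can lose.

Finish calibration, texture images and any valence measurements first. Take a reference pattern, then expose everything in the selected area at normal imaging brightness. If nothing changes, condense slowly, stopping short of full focus. Check periodically, and quit once a halo near 4 Å has replaced the quartz spots.

Now record and index several grains. At unchanged tilt, real mineral spots stay put, while newcomers at 2.97 and 2.53 Å suggest breakdown to magnetite. Edge-on greenalite must show its roughly 23 Å superlattice alongside the less distinctive 7.2 Å spacing. For siderite, expect 3.59, 2.79, 2.35 and 1.73 Å.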